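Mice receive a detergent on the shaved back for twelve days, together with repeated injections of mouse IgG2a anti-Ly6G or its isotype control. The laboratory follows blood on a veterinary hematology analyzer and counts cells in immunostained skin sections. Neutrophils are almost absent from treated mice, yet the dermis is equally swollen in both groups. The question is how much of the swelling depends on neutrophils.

As a simple model, let swelling depend on tissue neutrophils N and monocytes M. The treated-minus-control difference is then

ΔS = aΔN + bΔM.

Reading a as ΔS/ΔN assumes that bΔM is zero. However, murinized anti-Ly6G can raise monocytes in blood and inflamed skin. With ΔN negative and ΔM positive, the terms could cancel, whichever instrument counts the cells.

We must therefore measure ΔM. Percentages cannot supply it, because removing a fraction f of leukocytes multiplies every remaining share by 1/(1−f). Count monocytes per microliter, confirming the analyzer's classification with CD115 staining, and per square millimeter of section. Identify neutrophils without Ly6G, which the treatment masks. Calculate treated-to-control ratios with confidence intervals.

If monocyte ratios sit tightly around one, the second term drops out. If they rise, one equation holds two unknowns. Obtain another by repeating with a regimen such as rat 1A8, verifying that monocytes stay level and that this weaker antibody substantially lowers skin neutrophils. Whether b differs from zero is unestablished, so a rise alone does not prove compensation.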